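Splitting an essential yeast gene between two plasmids is meant to reveal how well its protein works in pieces. When the halves overlap and the strain grows poorly, however, one night without selection can bring back the whole protein. Recombination probably repairs the gene in a few cells, which outgrow the rest and disguise the defect.

Bacteriologists face something similar when they undo a mutation to ask whether growth on a nutrient requires it. If the starter culture contains that nutrient, new compensating mutants probably spread before the test begins, and the original mutation appears unnecessary. In both cases, routine preparation seems to let competent cells replace the impaired ones under study.

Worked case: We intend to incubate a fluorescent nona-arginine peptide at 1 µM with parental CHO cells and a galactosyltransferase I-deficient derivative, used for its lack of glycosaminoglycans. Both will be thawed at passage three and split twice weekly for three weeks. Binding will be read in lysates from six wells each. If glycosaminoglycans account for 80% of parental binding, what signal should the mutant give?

Once again, a defective strain is propagated before measurement, giving any competent cells time to accumulate. Sugar-producing cells are the counterpart of the repaired yeast and compensated bacteria. With the parent set at 100, a pure mutant gives 20. If a fraction f binds like the parent, the gap shrinks to 80 × (1 − f). At f = 0.9 the mutant reads 92, which is easily mistaken for independence.

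The signal therefore cannot be predicted without knowing f. Even low-passage stocks can harbour heparan sulfate-positive cells that predominate within weeks. Their origin is unknown, so the microbial remedy of changing the medium cannot be assumed to help. Estimate f at the assay passage by flow cytometry, staining both lines with the anti-heparan sulfate antibody 10E4. If the mutant is mixed, seed 0.5–1 cell per well, confirm single colonies by microscopy, and stain about twenty clones. Measure binding on a negative clone alongside a positive sibling.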